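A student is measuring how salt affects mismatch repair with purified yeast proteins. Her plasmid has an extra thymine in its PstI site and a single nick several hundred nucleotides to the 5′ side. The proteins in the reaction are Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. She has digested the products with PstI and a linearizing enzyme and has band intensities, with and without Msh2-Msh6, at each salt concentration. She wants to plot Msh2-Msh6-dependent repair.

**1. When can an unrepaired plasmid of this kind give repair-sized fragments?**

PstI can nick the strand that lacks the extra thymine. If an endonuclease such as Mlh1-Pms1 nicks the opposite strand within about five nucleotides, the DNA breaks without having been repaired. Measuring that background takes a tube with the entire nicking machinery, including Msh2-Msh6, but no polymerase.

**2. Does that concern apply to her reactions?**

No, because her mixture contains no Mlh1-Pms1. The starting nick is far away, and Exo1 excision through the site leaves single-stranded DNA that PstI cannot cut until it is filled in. Also, polymerase ε does not displace strands, so leaving out Msh2-Msh6 cannot release the extra displacement that can inflate a polymerase δ blank.

**3. How should she calculate the values for her plot?**

She should use the lanes she already has. Percent cleaved is 100 × fragments / (fragments + full-length linear DNA). At each salt concentration, she subtracts the value without Msh2-Msh6, which accounts for nonspecific excision and refilling, from the value for the complete reaction.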